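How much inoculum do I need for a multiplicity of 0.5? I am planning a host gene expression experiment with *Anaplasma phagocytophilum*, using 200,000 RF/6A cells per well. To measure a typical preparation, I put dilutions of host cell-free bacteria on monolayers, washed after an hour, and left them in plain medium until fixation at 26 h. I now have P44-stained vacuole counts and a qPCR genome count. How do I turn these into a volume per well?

**Best answer:** You need 100,000 infectious units per well, but repeat the titration before calculating the volume. Vacuoles in RF/6A cells start expelling bacteria at about 18 h. By 26 h, many original vacuoles are gone and small secondary ones have appeared. Your titer could be around fourfold low, so you would overdose the cells. That figure is too rough to use as a correction, and qPCR also counts noninfectious bacteria.

Release requires bacterial protein synthesis, so block it with chloramphenicol.

1. Put duplicate twofold dilutions on confluent cells immediately after preparing the inoculum. Free bacteria lose about half their infectivity in an hour at 37°C.
2. Spin at 1,000 × g for 3 min and incubate for 1 h.
3. Wash twice with warm buffer, add antibiotic-free medium, and return to 37°C with 5% CO₂.
4. **At 16 h after inoculation, add chloramphenicol to 105 µM (34 µg/ml) in every titration well and leave it on.**
5. At 24 h, fix in ice-cold methanol for 10 min.
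6. Count vacuoles positive for both DAPI and P44. Average four fields per dilution, using wells with fewer than 50 per 40× field.

Infectious units/ml equals mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml. Divide 100,000 by this titer to get milliliters per well. Since the inoculum will not keep in warm medium, use that volume as a guide for a fresh preparation and titer it alongside your experiment.

Counts should halve with each dilution. In parallel paraformaldehyde-fixed wells, vimentin-outlined vacuoles should be full, perinuclear, and negative for APH_0032. Empty surface vacuoles or clusters of single-bacterium vacuoles suggest a late or failed block.

This schedule rests on one strain. For another, transfer hourly supernatants onto fresh cells to find when release starts, and treat about two hours earlier.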